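Molecules often bind well only when their surroundings hold them in the right pose, so laboratory preparation can hide a real interaction. Take a floppy protein fragment that grips its partner at two points. Unfolding it during purification can largely disable the weaker grip, possibly by destroying a small positioning structure. Both gripping segments are still present, and overall binding gives little warning.

Sugar researchers face a comparable puzzle.

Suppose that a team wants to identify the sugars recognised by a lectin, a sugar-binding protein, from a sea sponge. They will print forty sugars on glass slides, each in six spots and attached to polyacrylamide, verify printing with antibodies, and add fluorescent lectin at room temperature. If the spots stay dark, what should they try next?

Like the fragment's weaker grip, a printed sugar could be present but badly placed. Discarding all forty might mean discarding the answer. Here, though, there is no gentler purification to return to, so the team must vary the display.

In plastic wells, a sugar can go unrecognised on one carrier yet bind on another, possibly because the protein can then reach it. Whether slides behave alike needs checking. The team should print each candidate on both polyacrylamide and albumin, beside sugar-free carriers, and incubate at 4°C as well as room temperature. They should also try natural material, such as saliva of known blood-group type. Only sugars that fail throughout, with working controls, should be reported as showing no detectable binding.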